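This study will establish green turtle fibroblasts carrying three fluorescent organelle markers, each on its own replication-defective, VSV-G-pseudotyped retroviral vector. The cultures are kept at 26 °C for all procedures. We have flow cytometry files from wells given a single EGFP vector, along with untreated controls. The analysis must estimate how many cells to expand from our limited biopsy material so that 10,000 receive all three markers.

The estimate will wait until we have chosen an infection temperature. Our existing files describe delivery at 26 °C, where these vectors work poorly, and would probably inflate the requirement greatly.

Assuming independent delivery with efficiency p per vector, the starting number is N = 10,000/p³, before losses. If p is one third, a plausible value after overnight warming, N is 270,000. Halving p multiplies N by eight.

We will therefore infect replicate wells with EGFP vector for 16 hours at 26, 30 and 37 °C, using one batch and dose at biosafety level 2. Each temperature will have vector-free wells with and without polybrene to distinguish reagent toxicity from heat injury. All wells will then receive fresh medium, return to 26 °C, and be scored on days three and seven.

We will adopt the condition yielding the most viable fluorescent cells that resume division, and calculate N from its measured p, since evidence for the size of the gain is thin. In the final cultures, we will confirm all three proteins and compare karyotype and morphology with the parental cells.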